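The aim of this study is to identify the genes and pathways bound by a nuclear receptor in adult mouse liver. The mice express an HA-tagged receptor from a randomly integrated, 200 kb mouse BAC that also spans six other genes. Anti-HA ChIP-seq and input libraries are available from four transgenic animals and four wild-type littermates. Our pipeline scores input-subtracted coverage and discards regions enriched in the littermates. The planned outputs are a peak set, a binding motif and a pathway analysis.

**Primary rule.** All peaks within the BAC's native genomic interval will be withheld from the target set, whatever their significance or reproducibility. We will define that interval by aligning the clone's end sequences and confirm it against the plateau in transgenic versus wild-type input coverage.

**Rationale.** Transgene reads map onto the native locus. A c-fold rise in copy number should therefore multiply the difference between ChIP and input by c, allowing weak background to pass a genome-wide cutoff. Littermates have no such rise, and every transgenic replicate does. The resulting calls can form a substantial share of a short list and would implicate the six neighboring genes.

**Measuring the excess.** After applying controls, we will compare the number of calls in the interval with N × L/G, where N is the total number of peaks, L is 200 kb and G is the mappable genome size. Adjacent 200 kb windows will show how much clustering is normal locally.

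**Readmission.** The motif will be derived solely from peaks outside the interval. A withheld peak will return only with independent support, such as a strong match close to a distinct summit. If random windows of the same width within the interval often match, the motif alone will not qualify it. Unsupported peaks will remain unresolved, even at the receptor's own gene.

**Verification and reporting.** We will check that no cluster bounded by the clone's ends survives and that excluded peaks carry the motif less often than retained ones. Gene assignment and pathway testing will follow. We will publish the coordinates and each withheld peak's fate.

**Limits.** Support for this procedure is thin, and the mechanism is inferred. We will also compare ChIP/input ratios between genotypes, which should cancel copy number, and inspect the interval again. Exclusion may sacrifice real sites lacking the motif. If initial density and motif frequency are unremarkable, we will flag the interval instead.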